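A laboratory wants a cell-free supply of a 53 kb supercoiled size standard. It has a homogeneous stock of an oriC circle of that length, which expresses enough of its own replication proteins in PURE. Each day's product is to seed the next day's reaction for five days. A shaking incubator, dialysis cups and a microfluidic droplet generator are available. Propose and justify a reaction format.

Model answer. The product is also the next template, and the catalysts it encodes are available to any molecule nearby. Quicker, defective templates multiply under such circumstances. There are two ways to oppose them: deny them the shared catalysts, or make them arise less often. With a clean start and few generations, the second may be enough.

The defective templates here are smaller circles, probably formed by breakage and religation. An ordinary bulk series would put extra bands in the standard from about day three. Yet assuming that such circles are unavoidable would commit the laboratory to making and breaking emulsions daily.

The first choice is a crowded bulk reaction, which suppresses the smaller products for about five rounds. Dialyze 10 µl containing 50 pM template against 150 µl across a 6–8 kDa membrane, with 8% (w/v) dextran 200,000 in both. Shake for nine hours at 37°C, then dilute by the measured fold amplification into fresh mix with dextran. Inspect each batch on 0.5% agarose, and reserve the droplet generator for longer series or accumulating lower bands.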